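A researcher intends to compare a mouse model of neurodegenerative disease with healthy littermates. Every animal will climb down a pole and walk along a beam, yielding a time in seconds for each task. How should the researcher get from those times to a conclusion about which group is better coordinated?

Start with one trip of length L, covered at average moving speed v, with pauses totaling P. Its duration is

T = L/v + P.

Poor coordination could reduce v through labored stepping, or raise it through sliding. P can change with exploration or eagerness to escape. Impairment therefore does not fix the sign of the difference in T. Indeed, BACHD mice from 2 to 12 months and young N171-82Q mice can finish first despite rotarod deficits.

It follows that the sign must be measured for your model, age and apparatus, especially as laboratories' results disagree. Compare T two-sided, and obtain separate evidence of control by scoring slips, slides and falls from blinded video and testing the same mice on the rotarod.

The equation also suggests how to examine a mutant lead. Exclude sliding trials, and if the lead vanishes, sliding is implicated. Separately, compare T − P, and if it vanishes there, controls pause more, for an undetermined reason.

Infer better coordination from a smaller T only when errors and rotarod performance point the same way.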